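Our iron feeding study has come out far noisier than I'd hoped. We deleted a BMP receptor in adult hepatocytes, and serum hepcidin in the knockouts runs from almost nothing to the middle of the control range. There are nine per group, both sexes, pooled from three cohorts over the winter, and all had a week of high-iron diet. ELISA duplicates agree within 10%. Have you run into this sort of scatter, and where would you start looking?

Wide scatter is common with hepcidin, and I'd look first at deletion efficiency. Adult deletion varies between mice, and hepatocytes that escape it still respond to iron, which could put a partial knockout in the control range. Your duplicates make pipetting an unlikely cause.

Start by plotting each mouse's hepcidin by sex and cohort, controls included. Scatter confined to knockouts points to deletion, while shifts in both groups suggest sex or collection conditions. Then work through these in order:

- Measure the remaining receptor by liver qPCR, with a primer inside the floxed exon. If the high-hepcidin knockouts retain the most, check tamoxifen or AAV dosing, whichever you used. Expect some signal from non-parenchymal cells even with complete deletion.
- Sex could explain much of the spread, since females generally have more hepcidin and liver iron, and retain more hepcidin in some BMP pathway knockouts.
- Cohorts may differ in age, diet lot, time since deletion or bleed time. Hepcidin varies with time of day and fasting, so standardise both. If cohorts were on separate ELISA plates, rerun a few from each together.
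- Inflammation can raise hepcidin in individual mice. Check records for fight wounds or illness, and measure liver Saa1.

Run Hamp and Id1 on the same cDNA. If both track serum hepcidin, residual BMP signalling is likely, while serum values that disagree with Hamp suggest a storage or assay problem. Measure liver non-haem iron too, because a mid-range hepcidin in a heavily loaded knockout is still inappropriately low, and plotting one against the other may separate your groups.

I'd analyse log hepcidin with genotype, sex and cohort in the model, and show it against residual receptor rather than dropping mice afterwards. If you need another cohort, power it for each sex, use littermate controls and take a baseline bleed, small and well before the diet, since blood loss suppresses hepcidin.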